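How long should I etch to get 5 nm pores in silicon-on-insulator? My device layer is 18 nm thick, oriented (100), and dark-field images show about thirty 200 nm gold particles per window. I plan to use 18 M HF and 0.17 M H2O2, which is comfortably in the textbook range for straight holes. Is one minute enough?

A minute is fine, but you have far too much peroxide. That textbook range describes bulk silicon. With oxide underneath, your particles can keep etching laterally, producing slits below 10 nm in width and up to micrometers in length. Aim for 20 mM peroxide and 19 M HF by freshly combining water, 49% HF and 30% H2O2 at 160:320:1 by volume. Use 10–20 µL and full HF protection, since skin contact can kill. The threshold is only roughly known, so inspect several-micrometer SEM fields. If slits remain, halve the peroxide without diluting the HF.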